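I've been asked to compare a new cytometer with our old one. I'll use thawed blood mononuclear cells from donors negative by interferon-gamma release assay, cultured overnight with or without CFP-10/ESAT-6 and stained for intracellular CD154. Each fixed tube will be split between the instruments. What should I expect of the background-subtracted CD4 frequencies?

This is a lone activation marker minus a blank, where leftover noise and non-specific activation can masquerade as antigen recognition. CD154 read this way can greatly overcount tuberculosis sensitisation, which calls for cytokines with significance and fold thresholds. The effect is unexplained and varies between labs, so I'll see from these plots whether our negative donors show it.

But I'm classifying nobody. Both instruments sample the same tube, so whatever raised CD154 is shared, and cannot create a systematic difference between them.

Some donors may well come out above zero. If the machines are equivalent, their frequencies should agree within counting error. I'll run the comparison as planned, with CD154 alone.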